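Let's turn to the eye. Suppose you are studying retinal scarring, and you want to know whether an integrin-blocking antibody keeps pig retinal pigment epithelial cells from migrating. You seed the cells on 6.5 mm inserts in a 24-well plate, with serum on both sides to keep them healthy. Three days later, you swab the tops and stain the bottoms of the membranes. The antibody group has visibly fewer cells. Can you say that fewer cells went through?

The antibody interferes with adhesion, and your readout requires cells to stay stuck for up to three days. A cell that passes through and lets go sinks into the well, and you score it as though it had never crossed. Long incubations with serum on top favor this. So you have to count the lower well too.

Set up again with the same serum conditions in each group and separate wells for 24, 48, and 72 hours. If detachment itself interests you, put the antibody underneath, though some can diffuse upward.

At each harvest, ease the insert out and count its underside. Centrifuge the lower medium and count the living cells. Then fix the floor with 70% ethanol, wash it gently twice with PBS, and count about eight random fields at 100×. If the cells are scarce or clumped, image the entire floor.

Now, mind the areas. That floor covers 1.9 square centimeters and the membrane only 0.33, so a floor field stands for about six times as much surface. Multiply each average by its surface area over the field area. Call the underside total U, and the floor total plus floaters D. Show both. Their sum estimates crossing, and D/(U + D) is the share your stain missed.

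What might you see? If U drops and the sum holds, that suggests a weaker grip with unchanged crossing. If U holds and D climbs, more cells have gathered on the far side. If D is tiny everywhere, trust the stain. We know this behavior from only a few cancer lines, and there is no correction factor to borrow for eye cells.

Finally, cells divide and die after crossing. Check viability, and repeat with mitomycin C, trying 0.15 to 0.3 micromolar and confirming that division stops while cells survive. Any claim about speed needs its own test, such as wound closure.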